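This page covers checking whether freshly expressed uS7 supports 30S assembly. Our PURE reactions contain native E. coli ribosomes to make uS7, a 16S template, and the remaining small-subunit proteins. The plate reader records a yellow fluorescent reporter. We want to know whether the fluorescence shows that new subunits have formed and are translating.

1. Test a published orthogonal Shine–Dalgarno (SD) reporter with native ribosomes alone, dividing its output by a normal reporter's. Labs disagree on this leak (undetectable to roughly 10%), which can mimic assembly.
2. If it leaks, consider complementing both the standard strong SD and the new 16S anti-SD, which discourages native pairing. Retest, because reaching background (about 2%) isn't guaranteed.
3. Keep the normal SD on uS7 so native ribosomes make it. New subunits may read it too.
4. Omit the 16S template and confirm background, because assembly signal requires new rRNA.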